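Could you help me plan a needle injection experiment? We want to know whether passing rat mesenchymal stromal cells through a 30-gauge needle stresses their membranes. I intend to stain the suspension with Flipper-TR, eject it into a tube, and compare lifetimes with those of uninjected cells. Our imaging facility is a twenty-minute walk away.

Ordinarily you would image live, but your cells may recover during that walk. Compressed MCF-7 suspensions keep a longer lifetime when promptly fixed, which probably reflects their tension at that instant. Your cells might behave similarly.

Split stained cells between 1× and 0.5× PBS at the facility. Image half of each live while fixing the remainder. If dilution lengthens lifetime in both preparations, try fixing prestained cells one minute after ejection, using 4% paraformaldehyde for 15 minutes at room temperature. Rinse twice, image, and report the change against uninjected cells fixed identically.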